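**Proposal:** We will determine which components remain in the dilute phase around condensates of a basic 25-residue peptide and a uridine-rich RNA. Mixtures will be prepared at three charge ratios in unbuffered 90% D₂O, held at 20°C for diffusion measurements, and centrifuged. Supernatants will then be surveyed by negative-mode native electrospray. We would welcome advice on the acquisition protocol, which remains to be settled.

**Review:** The supernatants will reach the spectrometer in a medium selected for the preceding experiment. Substances acquired upstream can lower a detector's response, and ordinary standards miss this because they never share the sample's history. Nitrate analysers offer a precedent: copper from an antifouling intake depresses readings, probably by disrupting dye formation, while onboard standards remain correct.

In this proposal the upstream addition is D₂O. Its particular effect in negative mode is to suppress peptides, sometimes completely, while leaving RNA largely alone. The likely explanation is that sodium adducts split the peptide signal. The authors could thus report that the condensates take up all the peptide when plenty remains outside.

I recommend first spraying a known mixture in H₂O and in 10, 25, 50 and 90% D₂O, at fixed concentration and emitter size. Acquire replicates in both polarities without retuning. Growing adduction with a predominantly negative-mode loss would establish suppression. For the supernatants, use roughly 1 µm emitters, with ammonium acetate added after centrifugation or in-source activation as needed. These give only partial rescue, so include matched H₂O preparations and confirm any claimed depletion by quantitative NMR.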